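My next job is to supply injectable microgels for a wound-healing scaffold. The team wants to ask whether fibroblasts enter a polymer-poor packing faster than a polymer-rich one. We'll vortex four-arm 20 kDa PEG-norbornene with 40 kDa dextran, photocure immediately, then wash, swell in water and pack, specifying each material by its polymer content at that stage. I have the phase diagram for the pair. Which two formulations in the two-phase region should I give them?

I should choose widely separated overall PEG levels, such as 2.2% PEG with 32.48% dextran and 5.3% with 28.88%. Although these share a tie-line, pellet polymer content climbs linearly with overall PEG. Picking different PEG-rich endpoints could hand the team two nearly identical scaffolds and an empty cell comparison. A long pause before curing can raise the content, so both tubes get the same brief interval. I'll make that pair with matching chemistry and packing, and label each with its measured polymer content.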